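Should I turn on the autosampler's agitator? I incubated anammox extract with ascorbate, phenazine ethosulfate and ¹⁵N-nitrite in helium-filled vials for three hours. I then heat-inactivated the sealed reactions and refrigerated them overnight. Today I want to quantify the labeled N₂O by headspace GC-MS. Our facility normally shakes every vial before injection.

**Best answer:** Yes, use the agitator. Shaking is a concern while anammox extract is still reducing nitrite, because it can lower the measured activity. Your reactions have been heat-inactivated, so there is no enzyme activity left to lose. All you need now is for N₂O to equilibrate between liquid and gas, and agitation speeds that up. Bring samples, blanks and standards to the same temperature, shake them on the facility's normal program, and inject. Then add the dissolved portion, estimated by Henry's law, to the amount in the headspace.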